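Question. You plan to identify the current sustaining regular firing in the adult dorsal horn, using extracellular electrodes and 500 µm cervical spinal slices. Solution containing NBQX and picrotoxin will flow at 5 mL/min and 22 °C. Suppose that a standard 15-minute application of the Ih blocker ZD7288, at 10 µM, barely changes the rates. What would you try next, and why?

Model answer. The negative would rest on one endpoint, established in material that responds more readily. Such an endpoint cannot separate an effect that is absent from one that is still developing. Prion-infected brain slices from normal mice illustrate this: they appear spared on a schedule adapted from slices that overproduce prion protein, but degenerate many weeks later.

Here, the standard application belongs to thinner, warmer slices. Although the bath exchanges quickly, the drug probably reaches deep neurons slowly, and partly blocked cells may carry on firing. Moving to another candidate current could mean discarding the right one.

I would keep the concentration and extend the exposure, because under these conditions ZD7288 can need 70–90 minutes to eliminate nearly all Ih. I would apply it for 90 minutes, with synaptic blockers present, and count a unit as inhibited if its rate in the final five is 20% of control or less. Equally long vehicle recordings should reveal any rundown. Since that duration is only a starting estimate, I would refine it by following Ih in voltage-clamped neurons at the same depth, temperature and flow, choosing the time when block plateaus near completion.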